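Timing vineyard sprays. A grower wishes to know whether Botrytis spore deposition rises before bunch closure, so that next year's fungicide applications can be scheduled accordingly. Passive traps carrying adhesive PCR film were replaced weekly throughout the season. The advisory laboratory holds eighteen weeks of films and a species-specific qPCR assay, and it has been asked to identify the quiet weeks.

A week can be called quiet only if the extraction would have revealed spores. Releasing the catch with acetone or ethanol and extracting the evaporated wash can turn even a heavily loaded trap negative. The film should instead go through bead-beating, which yields roughly as much DNA as the same spores without film. Its adhesive must remain intact, as that of Microseal 'B' does.

A 3 × 1 cm piece is folded loosely into a PowerSoil Pro tube containing 800 µL of lysis buffer. It receives two rounds of three 45-second cycles at 4.5 m/s, with 15-second pauses and ice after each round. The DNA is purified and eluted in about 36 µL. Several pieces per trap allow for patchy deposition.

No firm detection limit is established, so the laboratory should dry tenfold Botrytis dilutions onto film overnight and extract them beside film-free aliquots and blanks. Paired yields should be similar. Negative weeks are then reported as below the lowest reliably detected load, and the seasonal curve can inform the spray schedule.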